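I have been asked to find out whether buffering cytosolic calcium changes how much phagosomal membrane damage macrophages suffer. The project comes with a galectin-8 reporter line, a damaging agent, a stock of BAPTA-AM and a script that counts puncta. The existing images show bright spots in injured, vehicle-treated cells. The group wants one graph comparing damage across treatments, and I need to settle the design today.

My first concern is whether the reporter still works once calcium is buffered. Galectin-8 binds glycans without Ca²⁺, but its recruitment in cells can require local Ca²⁺ leakage. BAPTA-AM could therefore remove nearly every spot while damage persists or worsens. Bright vehicle images cannot exclude that, and neither normalisation nor background subtraction would repair it. I will base the graph on galectin-3, which is still recruited under chelation.

1. I will set up vehicle, 50 μM BAPTA-AM and 50 μM EGTA-AM, each injured and uninjured. EGTA binds more slowly, so it helps reveal dependence on fast, local signals.
2. I will immunostain the reporter cells for endogenous galectin-3 and an organelle marker.
3. Because galectin-3 favours later, extensive damage, I will adjust the injury dose and time until the vehicle response is clear but unsaturated.
4. I will segment every channel independently and count compartments carrying galectin-3 alone, galectin-8 alone or both. Searching inside galectin-8 masks would bring the bias straight back.
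5. I will take D as all galectin-3-positive compartments per cell, or their fraction of all compartments if organelle numbers differ. For each arm, ΔD = mean D(injured) − mean D(uninjured). I will compare ΔD paired by independent experiment.
6. I will show galectin-8 as a separate response, including the share of galectin-3-positive compartments carrying it, and never pool the two.

Losing galectin-8 while galectin-3 holds or rises would point to failed recruitment. A rise could reflect more injury or poorer repair. If both fall, I will confirm protection by preloaded dextran release, which needs no recruitment and also addresses smaller lesions. LysoTracker would be less convincing because it responds to pH.

The mechanism is unknown, and off-target chelator effects remain possible. The dependence is also unestablished for overexpressed reporters and chemical injury, so my co-stain must show whether it applies here.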